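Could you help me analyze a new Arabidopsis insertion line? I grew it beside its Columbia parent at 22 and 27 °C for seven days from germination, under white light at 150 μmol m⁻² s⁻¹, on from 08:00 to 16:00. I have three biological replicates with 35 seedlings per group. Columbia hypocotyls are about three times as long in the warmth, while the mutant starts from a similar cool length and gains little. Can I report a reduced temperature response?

Lengths like yours arise when warmth drives normal elongation in the parent and the mutant cannot follow. Bright light can obscure that comparison when seedlings are warmed from germination in continuous light or long days, where wild type itself hardly responds. Your lights were on for eight hours, however, and a tripling is what Columbia should give under those conditions. You need neither dimmer lamps nor cool pre-growth, so proceed with the usual analysis.

1. Find the mean length for each genotype and temperature within each replicate.
2. Calculate each percent increase as 100 × (L27 − L22)/L22, using those means.
3. Divide the mutant's increase by Columbia's from the same replicate to obtain its relative response.
4. Test the genotype-by-temperature interaction on log lengths, accounting for replicate.
5. Plot absolute lengths beside the percentages. Your similar cool lengths show that a tall baseline is not lowering the mutant's score.

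If the difference holds across replicates, report that the line has reduced warm-induced elongation, and state your growth conditions with that conclusion.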